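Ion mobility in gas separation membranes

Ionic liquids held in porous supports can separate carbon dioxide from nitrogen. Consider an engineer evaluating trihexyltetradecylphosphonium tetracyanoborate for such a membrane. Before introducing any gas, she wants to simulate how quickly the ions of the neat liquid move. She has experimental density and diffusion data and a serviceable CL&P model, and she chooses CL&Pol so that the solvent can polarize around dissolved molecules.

Standard practice carries CHELPG charges into the polarizable model, but for tetracyanoborate this can cause artificial anion association. Diffusion may fall to between a quarter and a seventh of its proper value, with no warning from the fixed-charge simulation.

The engineer should instead assign atomic dipole moment corrected Hirshfeld (ADCH) charges, which come from partitioning the electron density. She analyzes the optimized anion's wavefunction in Multiwfn, averages symmetry-equivalent sites, and retains the full −1 charge. These values enter the topology before the Drude particles, so each core and its Drude share the assigned charge.

She must also confine Lennard-Jones well-depth scaling to cation–anion pairs and verify the output. Scaling every pair makes the liquid too expanded and ten or more times too mobile.

Finally, she compares density and diffusion with experiment and confirms that polarization has not built up close contacts in the anion–anion radial distribution function. Experience with this remedy is confined to very few phosphonium salts at 298 K, so warmer or gas-loaded membranes need their own validation.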